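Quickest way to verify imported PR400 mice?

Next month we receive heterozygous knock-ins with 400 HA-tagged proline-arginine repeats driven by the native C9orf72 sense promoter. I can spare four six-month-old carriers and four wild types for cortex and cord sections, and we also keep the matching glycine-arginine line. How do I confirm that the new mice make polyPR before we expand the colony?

Best answer: Most people would stain for HA, then try anti-PR. Both can show nothing in these mice, which nevertheless make polyPR and go on to lose motor neurons. It may be too scarce, too diffuse or shaped so antibodies miss it, but that is undecided.

Leave some tissue unfixed, sonicate it in RIPA with 2% SDS and inhibitors, and spin. Run a Meso Scale Discovery sandwich immunoassay using anti-PR PR32B3 at 2 µg/ml for capture and detection, with wild-type and glycine-arginine lysates as controls. If that is your only positive, call it expressed with unknown localization and expand the colony.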